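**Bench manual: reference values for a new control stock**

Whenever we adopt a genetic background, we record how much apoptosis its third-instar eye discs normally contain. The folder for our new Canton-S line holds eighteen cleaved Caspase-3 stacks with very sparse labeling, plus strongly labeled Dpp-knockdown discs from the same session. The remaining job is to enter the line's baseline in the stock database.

1. Leave the entry open. Caspase-3 can miss everyday apoptosis despite a bright induced control.
2. Stain sibling discs with anti-cleaved Dcp-1 (1:200) and phalloidin, because Dcp-1 may uncover dying progenitors just anterior to the furrow.
3. Using a fixed threshold, record positive pixels over total pixels in the anterior eye field. Scoring whole discs dilutes local signal.
4. Judge this line by its own images, since labs disagree, without explanation, about whether a band appears.
5. If both markers are sparse, enter "little apoptosis detected with either." Blank staining cannot prove absence.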